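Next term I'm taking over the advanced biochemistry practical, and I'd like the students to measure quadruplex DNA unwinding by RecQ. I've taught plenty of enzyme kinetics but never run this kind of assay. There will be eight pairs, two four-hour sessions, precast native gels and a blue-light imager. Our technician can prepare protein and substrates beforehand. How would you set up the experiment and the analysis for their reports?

I'd use E. coli RecQ with a fluorescein-labelled, four-stranded DNA quadruplex carrying a 3′ tail of about 15 to 20 nucleotides. The released strands run well ahead of the substrate and barely reassociate, so no trap is needed, and fluorescein suits your imager.

Have the technician assemble a published substrate at high strand concentration, gel-purify it and store it with salt. Start with 20 to 50 nM substrate in 25 mM Tris, pH 7.5, 50 mM NaCl, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/mL BSA at 37 °C. Before term, check that your imager detects 10% product and that the substrate survives your precast gels, adding 10 mM KCl to the running buffer if needed. Then titrate RecQ from about 10 to 200 nM to find a half-time near five minutes.

In session one, each pair starts a reaction with 2 mM ATP and quenches samples at 0, 1, 2, 5, 10, 20 and 30 minutes in a final 0.5% SDS and 20 mM EDTA. Controls without ATP and without enzyme, plus a single-strand marker, fill a ten-well 10% TBE gel. Run it at 100 V for about an hour, using glycerol and Orange G for loading because blue dyes can mask bands.

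In session two, assign four RecQ concentrations, with two pairs on each, and keep the last 90 minutes for analysis. Students measure bands in Fiji, calculate product as a fraction of each lane's total, and fit a single exponential with a floating plateau. Reports should include the gel, fit, residuals and pooled plot of observed rate constant against RecQ concentration. Ask why Michaelis-Menten analysis is inappropriate when enzyme and substrate concentrations are comparable.

If the signal is weak, post-stain with SYBR Gold and use standards, since the two forms stain differently. Keep a tailed duplex as an enzyme activity control, and save your pilot images for anyone whose gel fails.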